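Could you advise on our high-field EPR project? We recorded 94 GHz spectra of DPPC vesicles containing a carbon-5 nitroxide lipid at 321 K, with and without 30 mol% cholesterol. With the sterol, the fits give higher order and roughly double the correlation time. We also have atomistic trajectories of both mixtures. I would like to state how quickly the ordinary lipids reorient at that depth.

Expect the unlabelled segment to gain order while its correlation time barely moves. Copying the label's doubling overstates the change, and a cone model with fixed diffusion predicts a false speed-up.

Take u as the normalised cross product of the two C–H bonds at sn-2 carbon 5. For each mixture, fit ⟨P2(u(0)·u(t))⟩ out to its plateau with (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Report the order S and the time wτ1 + (1 − w)τ2 separately.

Findings differ between labs, so test your times against NMR relaxation.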